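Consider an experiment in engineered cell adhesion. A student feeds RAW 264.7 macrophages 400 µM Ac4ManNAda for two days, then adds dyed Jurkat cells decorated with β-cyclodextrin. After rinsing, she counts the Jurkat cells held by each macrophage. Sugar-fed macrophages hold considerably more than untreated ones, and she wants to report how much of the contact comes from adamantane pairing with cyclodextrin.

Adamantane-labeled RAW 264.7 cells are activated before they ever meet cyclodextrin. CD11b rises, and CD86 and F-actin approach lipopolysaccharide-induced levels, although nitric oxide is not induced. The student's comparison therefore mixes recognition with altered cell behavior.

Two subtractions separate them. Recognition equals capture of decorated minus plain Jurkat cells, both measured with one labeled macrophage batch. Activation equals labeled minus unlabeled macrophage capture of plain Jurkat cells. Preblocking the decorated partners with amantadine should remove much of the first difference.

To trace the activation, she should omit cyclodextrin and compare the reagent with vehicle, amantadine and adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM), Ac4ManNAc (400 µM) and lipopolysaccharide. CD11b, CD86 and phalloidin signals are each divided by the vehicle signal. The soluble adamantanes should partly mimic labeling, whereas ManNAc should not.

The mechanism is unknown and the evidence is confined to one cell line. Her Ac4ManNAc control and an endotoxin test address two explanations that remain open.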